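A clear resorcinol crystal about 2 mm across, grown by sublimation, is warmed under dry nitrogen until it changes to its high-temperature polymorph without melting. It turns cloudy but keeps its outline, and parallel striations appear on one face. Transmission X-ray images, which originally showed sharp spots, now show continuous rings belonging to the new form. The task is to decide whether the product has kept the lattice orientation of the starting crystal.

Continuous rings indicate many differently oriented crystallites. Before interpreting them, consider whether anything besides the transformation could have scrambled the interior.

That can happen when a hydrate is heated. In gypsum only 1–2 mm across, released water apparently collects inside, dissolves the parent and deposits randomly oriented bassanite. Inherited orientation must then be sought by brief electron diffraction of grains ground to micrometre size before heating.

Sublimed resorcinol has no water of crystallization, and a change of polymorph releases none. The intact crystal is therefore a suitable specimen, and ordinary texture analysis applies.

Collect images through a full rotation, for example in 5° steps. Index the rings, correct for background and absorption, and calculate pole figures for several reflections. Compare any maxima with the axes of the starting crystal. If the figures are featureless, report that the bulk product has retained no detectable orientation. The outline and striations do not weaken that conclusion, because they describe the exterior, whereas the transmitted beam samples the lattice throughout the thickness.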